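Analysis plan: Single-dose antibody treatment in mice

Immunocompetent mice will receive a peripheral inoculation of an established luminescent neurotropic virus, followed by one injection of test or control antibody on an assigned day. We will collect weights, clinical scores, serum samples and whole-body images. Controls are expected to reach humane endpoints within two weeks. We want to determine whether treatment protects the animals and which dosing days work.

The primary outcome will be survival without a humane endpoint through at least four months. Counting healthy mice just after controls die could greatly overstate protection, because one dose may only delay disease. Even intact mice can die more than two months after infection. Clear early scans and early good health will barely change our forecast, since delay and lasting control both predict them.

1. We will analyze each dosing day separately, covering times before and after nervous system invasion as established by imaging. We expect earlier dosing to protect better. Evidence for the reverse is thin, but we will test the order using long-term survival.

2. We will measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). Rebound can occur two to three weeks after dosing, when a 13-day half-life leaves roughly half to one third. Passing that window will not count as cure.

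3. We will image every animal's inoculation site, spine and brain throughout follow-up, because peripheral replication can continue despite a clear brain. New or rising brain signal will trigger more frequent welfare checks.

4. Treated mice lacking adaptive immunity will show how much delay the antibody provides without it. Similar rebound timing in intact mice will suggest failed host control. All survivors will complete the full follow-up.

5. We will compare an equally neutralizing antibody with disabled Fc effector functions, since neutralization alone predicts survival poorly.

6. Apparent cures will be checked by quantitative RT-PCR. Imaging can miss burdens below roughly 10,000 transcripts per microgram of brain RNA, and healthy survivors can retain viral RNA for months.

We will report survival curves with confidence intervals and interpret small groups cautiously. Findings differ among laboratories, so these expectations must be verified in our model. Conclusions will not extend to repeated dosing or accompanying vaccination, and cannot justify delaying human prophylaxis.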